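Serial reaction time tasks are meant to measure learning through the slowing that follows a switch from a practised sequence to a new one. I read that people start adjusting within a few repetitions, so a whole-block average probably understates the initial disruption. My general note is that an effect concentrated in some observations gets watered down by the rest.

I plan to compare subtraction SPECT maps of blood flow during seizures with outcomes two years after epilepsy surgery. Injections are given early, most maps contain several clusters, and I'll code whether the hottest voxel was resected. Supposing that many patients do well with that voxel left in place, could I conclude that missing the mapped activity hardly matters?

My "left in place" group resembles the whole block. Operations that miss every cluster might carry the effect, as the early trials do, while operations that remove a lesser cluster might dilute it. I would then underrate a complete miss.

This can happen in intracranial EEG-fMRI, although findings are inconsistent between centres. There, a spared dominant peak suggests poor outcome only if no significant cluster is resected, and losing a weaker cluster is often compatible with success. The proposed explanation, electrode artefact, doesn't transfer to SPECT, so I have only a suspicion.

To test it, I'll fix four categories before seeing outcomes: peak removed, main cluster clipped, only a lesser cluster removed, and no cluster removed. I'll compare the extremes and treat the middle two as indeterminate, tabulating them separately. Then I'll pool them and also vary the cluster threshold. If dilution is operating, poor outcomes should concentrate among complete misses, and pooling should weaken that prediction.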